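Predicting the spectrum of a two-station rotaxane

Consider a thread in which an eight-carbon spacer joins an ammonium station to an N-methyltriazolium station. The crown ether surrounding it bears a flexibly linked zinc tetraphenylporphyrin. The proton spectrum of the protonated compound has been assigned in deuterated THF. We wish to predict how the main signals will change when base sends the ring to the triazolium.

Begin by asking what the porphyrin can reach in each state. An extended drawing puts it far from the vacant triazolium and suggests that the N–CH₃ will move upfield when the crown arrives, as it does with undecorated rings. An alkyl spacer bends, however, and electrostatics and π-stacking favor a compact dication. The porphyrin therefore probably shields the methyl before any base is added. Shuttling loosens the fold, removing more shielding than the crown provides. The prediction is thus a downfield change of roughly 0.6 ppm.

Ring position is read elsewhere. With Δδ defined as δ(deprotonated) − δ(protonated), expect about +1.5 ppm at the triazolium C–H, +0.7 ppm at the neighboring CH₂, and −1.2 ppm at the methylenes on either side of the ammonium. Changes of 0.1–0.4 ppm remote from both stations also hint at folding.

Support for this mechanism is largely computational, so the sign deserves more confidence than the size or cause. To test the porphyrin's role, switch an analogue without it, which should show the ordinary upfield change.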